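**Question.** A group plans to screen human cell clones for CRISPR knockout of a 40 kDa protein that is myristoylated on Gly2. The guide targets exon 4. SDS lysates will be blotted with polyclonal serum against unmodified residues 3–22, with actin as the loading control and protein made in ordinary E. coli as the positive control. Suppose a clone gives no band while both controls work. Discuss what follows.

**Model answer.** The assay is validated on one form of the target and then used to exclude another. Detection depends on particular local features, so a variant can be plentiful and still give no signal. In X-ray scattering, for example, some peptide fibrils lack the standard β-sheet peak, possibly owing to their packing, although infrared spectroscopy shows that the sheets are present.

Here the bacterial control lacks myristate, as does the immunogen, whereas the human cells add it. Actin establishes only loading and transfer. An unedited clone might therefore give an empty lane and be banked as a knockout.

An antiserum to an unmodified N-terminal peptide can fail almost completely on myristoylated protein, even though it is polyclonal, the protein is unfolded and the immunogen excludes Gly2. The fatty acid may hide a dominant epitope, but this is untested and the evidence covers one serum. The group should blot parental cells beside the clones, use an antibody against a distant epitope, and sequence the edited alleles. An empty lane supports knockout only when the same antibody clearly detects the protein in parental cells.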